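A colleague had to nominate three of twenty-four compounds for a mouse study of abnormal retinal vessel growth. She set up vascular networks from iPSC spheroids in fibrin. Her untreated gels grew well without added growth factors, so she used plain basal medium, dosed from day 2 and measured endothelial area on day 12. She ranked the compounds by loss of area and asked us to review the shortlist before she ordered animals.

Endothelial area in these gels can arise by different routes. In basal medium, networks begin inside the spheroids, probably supported by factors the cells make. Added VEGF and FGF2 increase outward sprouting. The finished controls look alike, yet their drug responses can differ sharply. Notch inhibition, for example, can eliminate vessels in supplemented medium while leaving normal coverage in basal medium.

Her ranking therefore describes only one condition, and a strong candidate could be sitting at the bottom. Retesting just the top three would not recover it. She should rerun all twenty-four in both media:

1. Prepare Advanced DMEM/F12 with GlutaMAX, 60 µg/mL ascorbic acid and 5 µg/mL aprotinin.
2. Embed roughly 10–30 small spheroids per 25 µL gel. Apply 6 µM CHIR99021 on days 0–2, then remove it.
3. On days 2–12, give each compound with and without 50 ng/mL VEGF plus 20 ng/mL FGF2, refreshing every three days.
4. Keep both media on each plate, with separate vehicle controls. Pilot 20 µM DAPT as a medium-dependent control and continued CHIR99021 as an inhibitor in both.
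5. Image sprouts around day 6 and networks on days 12–14.
6. Measure area, branch count and mean length, and estimate diameter as area/(count × mean length). Record sheets, rounded cells and absent endothelium separately.
7. Compare each compound with vehicle in the same medium, using thresholds based on that medium's control variability. Accept hits from either, and confirm medium dependence by testing the compound-by-medium interaction across independent differentiations.

The approach has been little tested across lines, so she should first check that hers forms networks in both media and sprouts more with supplements. She can then choose from the combined hits. She should not assume that the supplemented condition models retinal angiogenesis, since that interpretation rests mainly on appearance.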